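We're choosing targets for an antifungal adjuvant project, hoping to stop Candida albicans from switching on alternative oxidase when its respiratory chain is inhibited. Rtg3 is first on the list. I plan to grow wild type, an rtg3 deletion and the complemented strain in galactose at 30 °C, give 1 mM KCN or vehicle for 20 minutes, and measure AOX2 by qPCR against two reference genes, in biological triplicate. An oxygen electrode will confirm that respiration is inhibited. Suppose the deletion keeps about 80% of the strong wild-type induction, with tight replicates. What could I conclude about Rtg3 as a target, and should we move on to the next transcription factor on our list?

The number at the end is AOX2 transcript, and its origin is a dose of cyanide, so I want to trace what that cyanide does along the way. Some can escape as HCN or react with the sugar, but the exposure is short, the electrode confirms inhibition, and wild type responds strongly. Underdosing doesn't explain the result. Galactose avoids glucose repression, while two reference genes and tight replicates make a normalisation accident unlikely. I would believe the 80%, and the complemented strain will show whether the missing fifth belongs to Rtg3.

Inside the cell, though, cyanide has more destinations than complex IV. It binds other haem and metal proteins, and it is a toxic small molecule that a fungus may sense in its own right. AOX2 could therefore be receiving two signals, one from the stalled chain and another from cyanide itself. The electrode establishes that the first stimulus is present, but cannot say which one drives transcription.

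That matters particularly for Rtg3, whose expected job is relaying mitochondrial dysfunction to the nucleus. If cyanide also activates AOX2 through a separate factor, the deletion could retain most of its induction here and still fail to respond to a different respiratory inhibitor. I don't know that this happens, but it would produce exactly these data, as would Rtg3 being unimportant. More cyanide replicates could not separate the two, and since the eventual partner drug won't be cyanide, the distinction decides the target's value.

All I could conclude is that Rtg3 is largely dispensable for early AOX2 transcription after KCN under these conditions. I would keep it on the list and add one arm to the same experiment, treating all three strains with the intended partner inhibitor, or antimycin A if none has been chosen, with matched vehicle and comparable respiratory inhibition. If induction collapses in the deletion and returns with complementation, Rtg3 remains a candidate for that inhibitor class. If strong induction largely survives there too, move on to the next transcription factor.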